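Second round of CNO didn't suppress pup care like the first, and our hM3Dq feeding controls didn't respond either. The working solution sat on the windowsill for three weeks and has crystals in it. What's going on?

The CNO solution has almost certainly gone off. Crystals mean drug has come out of solution, so the mice probably got less than you intended, and three weeks of light and warmth may have degraded it too. The feeding controls failing as well points to the drug they shared. Discard it, since redissolving won't give you a dose you can trust.

For the repeat, I'd do this:

- Make it fresh on the day from powder. Dissolve the freebase in DMSO, for example at 10 mg/ml, then dilute in sterile saline. The dihydrochloride dissolves directly in saline, but correct for its higher molecular weight.
- Match your first dose and vehicle. For the usual 1 mg/kg, inject 0.1 mg/ml at 10 ml/kg intraperitoneally, about 30 minutes before testing.
- Keep stock in single-use aliquots at minus 20 °C in the dark, and check that each is clear after thawing and dilution.

Test the feeding controls first, against vehicle, which takes an afternoon and spares your main cohort more pup exposure. If they respond, rerun pup care with CNO and vehicle counterbalanced at least 48 hours apart.

If they still don't respond, check the dilution arithmetic, then try a new lot or deschloroclozapine at 0.1 mg/kg. If feeding recovers but pup care stays unaffected, the females' added experience may have made them harder to suppress, so check Fos in the hM3Dq cells after CNO and try naive animals.

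Record round two as a failed positive control, because it says nothing against your first result.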